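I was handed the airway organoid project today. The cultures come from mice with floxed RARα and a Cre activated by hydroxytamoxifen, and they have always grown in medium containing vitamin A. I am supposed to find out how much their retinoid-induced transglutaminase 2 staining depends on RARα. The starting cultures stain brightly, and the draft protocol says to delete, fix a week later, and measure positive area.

That brightness could outlast the receptor, and I would mistake it for independence. Waiting longer might not clear it. I should first remove retinoids until staining is low, then delete and verify the loss, and finally add vitamin A back so that controls light up again. Parallel wells of both genotypes will stay retinoid-free. Taking each genotype's rise above those wells, I get dependence from 1 − (knockout rise / control rise). I don't know that this works in organoids, so I'll first check that healthy, undeleted cultures lose and regain the signal.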